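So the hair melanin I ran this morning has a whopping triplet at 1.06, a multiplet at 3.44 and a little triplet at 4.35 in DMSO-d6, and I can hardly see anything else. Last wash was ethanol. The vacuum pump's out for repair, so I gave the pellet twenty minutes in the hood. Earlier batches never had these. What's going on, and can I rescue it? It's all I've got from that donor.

That's residual ethanol, and your melanin should be fine. In DMSO-d6, its methyl appears at 1.06, its methylene at 3.44 and its hydroxyl at 4.35 ppm. Melanin holds solvent tightly, so twenty minutes in the hood wasn't enough, and those sharp lines dwarf the broad pigment signals.

Keep everything, including any sediment in the tube. I'd work through it in this order:

1. Turn up the vertical scale on the existing spectrum and reprocess with 5 to 10 Hz line broadening. Ethanol has no aromatic peaks, so 6 to 9 ppm may already be usable. If the receiver gain was very low, rerun with multiple solvent suppression and more scans, but distrust integrals near the suppressed peaks.
2. If you have unused pellet, spread it thinly in a tared vial and dry it under gentle nitrogen, or loosely covered at 35 to 40 °C, for a day or two until the weight is steady. Protect it from light and avoid stronger heating.
3. For the portion already in DMSO, transfer it to a small vial and pass a gentle stream of dry nitrogen over it at 30 to 35 °C for an hour or two. Ethanol evaporates much more readily than DMSO. Top up with fresh DMSO-d6, check the 1.06 triplet with a quick spectrum, and repeat as needed. Don't leave it open in the hood, where it will collect water.
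4. If ethanol persists, borrow a freeze dryer whose owner allows DMSO. Dilute the whole sample at least tenfold with water, freeze it and dry it in the same container. Avoid precipitating or filtering, which can lose the soluble fraction you're observing.

A little remaining ethanol is harmless if you label it. Note any extra treatment for the donor comparison, and try it on a spare earlier batch first. For future preparations, finish with two water washes and dry to constant weight.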